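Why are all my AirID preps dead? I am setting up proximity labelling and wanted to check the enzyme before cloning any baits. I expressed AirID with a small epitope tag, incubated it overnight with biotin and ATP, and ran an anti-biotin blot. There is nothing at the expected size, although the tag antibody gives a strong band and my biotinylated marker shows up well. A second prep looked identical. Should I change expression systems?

Keep those preps, because they may be fine. Unlike BioID and TurboID, unfused AirID gives no detectable self-biotinylation band when active, so working and dead enzyme look alike on your blot. It may lack accessible lysines, but the cause is unresolved, and the limited evidence does not exclude trace labelling.

Give it something else to label. Incubate it with biotin, ATP and an AviTag protein that runs well away from 35 kDa, alongside a reaction without enzyme. An enzyme-dependent biotin band at the substrate's size establishes catalysis.

Wild-type BirA passes that test too, so check proximity labelling separately. Fuse AirID to a bait, mix it with a known partner for one hour at 26 °C, then add 500 nM biotin and incubate for three hours with ATP present. Look for a band at the partner's size, with unfused AirID and a non-interacting protein as controls. The fusion itself may also become labelled, which is normal. Suspect your enzyme, biotin or ATP if neither substrate nor partner is labelled.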